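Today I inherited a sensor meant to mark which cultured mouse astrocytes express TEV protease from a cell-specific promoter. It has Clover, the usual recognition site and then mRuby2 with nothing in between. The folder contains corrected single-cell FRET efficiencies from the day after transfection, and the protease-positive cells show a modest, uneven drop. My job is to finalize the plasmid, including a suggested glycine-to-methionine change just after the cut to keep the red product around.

I need the uncut fraction first, which is roughly FRET efficiency with protease divided by efficiency without. A modest drop means most sensor survived the night, probably because mRuby2 crowds the site. Methionine works in vitro, but here it could erase nearly all my response. I will keep glycine and put a charged spacer, about ten residues long, after the site. That should improve cutting and may protect the red product. I lack evidence for astrocytes, so I will compare FRET loss and red retention at matched, subsaturating protease doses.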